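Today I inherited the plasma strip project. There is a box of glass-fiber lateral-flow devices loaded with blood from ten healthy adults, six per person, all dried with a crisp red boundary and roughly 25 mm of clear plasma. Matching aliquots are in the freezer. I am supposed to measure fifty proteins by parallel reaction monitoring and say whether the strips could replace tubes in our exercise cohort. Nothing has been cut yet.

I should drop the first 5 mm after the red boundary, extract 5 to 20 mm as a single piece, and scale away strip-wide offsets using total protein. The cut matters most. My instinct would be to sample right beside the cells, but the yield per area there can approach twice that of the remaining plasma. Clear color tells me nothing about this, because the excess involves proteins at all abundances. The same proteins should be present farther out, so I am giving up little.

Before committing the box, I need my own map, since the window is thinly supported and the gradient unexplained. I will spend three strips from each of two people on serial 5 mm slices and see where recovery per area becomes nearly level. I must look before normalizing, or I will divide away the very trend I am seeking.

If the map agrees, I will measure both cuts from each strip's own boundary and check that they lie in plasma. With recovery sagging by about a quarter over the window, punches or careless placement would add scatter.

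For volume, I need area times a calibration factor. I could borrow 7.8 µL/cm², but that belongs to one particular device, so the freezer aliquots will set mine.

Then I will plot (response − replicate mean) / replicate mean for all proteins, grouped by strip. If they travel together, each response gets multiplied by mean total protein over that strip's total protein. The raw column stays in my spreadsheet, because normalizing across people would flatten their real differences in total protein.

My verdict has to be protein by protein: a coefficient of variation below 20%, plus a look at strip-to-liquid ratios across donors. A beautiful correlation would not exclude bias. I expect red-cell proteins such as peroxiredoxin-2 to run high, and I will check for losses among hydrophilic and nucleic-acid-binding targets.

Consistent results will not by themselves prove accuracy. A new membrane, another blood volume, unusual hematocrits or shorter plasma zones would each send me back to mapping.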